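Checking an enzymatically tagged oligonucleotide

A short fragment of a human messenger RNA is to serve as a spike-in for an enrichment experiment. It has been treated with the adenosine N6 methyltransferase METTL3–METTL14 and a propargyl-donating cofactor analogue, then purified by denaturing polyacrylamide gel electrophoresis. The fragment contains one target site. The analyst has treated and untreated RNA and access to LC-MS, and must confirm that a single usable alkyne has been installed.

Predicting a gain of 28 Da merely because a propargylated RNA has been through a gel would give a target 10 Da too low. That value belongs to adenosine alkylated at N3, where water opens the activated ring and the resulting formamide loses its formyl group during purification. The enzyme used here alkylates the exocyclic N6 position. This isomer is stable, so the usual calculation applies.

Add 38.02 Da to the monoisotopic mass of the untreated fragment, and measure both samples under the same conditions. A peak at that value supports transfer of one propargyl group, while a peak at the starting mass represents unreacted substrate. Confirm that the tag is usable by a small copper-catalysed reaction with biotin azide, which should retard the band on a gel.

If nucleoside-level evidence is required, digest a portion and extract m/z 306.12 in positive mode. Match its retention time to an N6-propargyladenosine standard, since mass alone cannot distinguish positional isomers. Material that passes these checks can be used as planned.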